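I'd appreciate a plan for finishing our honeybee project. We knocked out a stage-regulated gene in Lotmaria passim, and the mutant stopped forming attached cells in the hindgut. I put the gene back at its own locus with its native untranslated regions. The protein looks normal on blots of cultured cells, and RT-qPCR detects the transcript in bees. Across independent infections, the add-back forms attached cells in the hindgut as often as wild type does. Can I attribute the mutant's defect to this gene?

Yes, proceed with the standard complementation argument. Protein in culture and transcript in bees would be weak support if the add-back had failed, since a construct can pass both checks and still lack protein inside the insect. You would then need to stain gut-derived cells before interpreting the failure. Your add-back restores attachment in the bee, which is itself evidence that it works there. Present wild type, knockout and add-back together, show the variation between infections, and state that restoring the gene corrects the defect.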